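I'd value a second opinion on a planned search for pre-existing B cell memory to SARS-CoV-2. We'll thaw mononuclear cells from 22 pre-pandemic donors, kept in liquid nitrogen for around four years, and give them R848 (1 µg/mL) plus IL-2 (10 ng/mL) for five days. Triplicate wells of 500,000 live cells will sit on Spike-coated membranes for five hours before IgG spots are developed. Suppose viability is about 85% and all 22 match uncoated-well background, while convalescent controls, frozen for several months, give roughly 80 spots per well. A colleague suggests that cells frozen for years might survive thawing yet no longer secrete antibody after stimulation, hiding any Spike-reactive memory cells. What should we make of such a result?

Let's draw the chain that produces a spot. A memory B cell has to survive thawing, respond to R848 and IL-2, become an antibody-secreting cell, and release IgG that binds Spike. The convalescent wells show that the stimulation, coating and detection work, so we can turn to what differs between the groups.

Our colleague is right that viability doesn't prove function. But to hide a convalescent-sized response, storage would have to take 80 spots down to a few, a functional loss of roughly 95%, across all 22 donors while leaving 85% of cells alive. At liquid nitrogen temperatures, chemistry has effectively stopped. Most damage happens during freezing and thawing, which both groups experienced, and properly stored memory B cells remain responsive for years. Without a history of warming or poor processing, four years versus several months is an unlikely explanation. Total IgG wells from the same cultures would document this cheaply and give us a useful denominator.

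Next we ask how small a response we could miss. We are plating 1.5 million cultured cells per donor, and the controls give about 240 spots across those wells. With low background, we should see a response at roughly 5% of that level. Rarer cells, such as those primed by seasonal coronaviruses that cross-react with Spike's S2 region, could escape us, as could weakly binding or non-IgG memory. That limits the wording of our conclusion without undermining the comparison.

So we should read this as a credible negative: these donors have no detectable circulating Spike-reactive IgG memory B cells, and any that exist are far rarer than after infection. We can go ahead as planned and report the detection limit, without attributing the result to freezer time or claiming that cross-reactive cells are entirely absent.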